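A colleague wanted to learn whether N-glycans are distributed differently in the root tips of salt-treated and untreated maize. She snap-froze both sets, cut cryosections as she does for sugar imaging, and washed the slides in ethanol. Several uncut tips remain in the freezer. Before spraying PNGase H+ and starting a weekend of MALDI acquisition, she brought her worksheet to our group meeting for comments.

The main correction is to start again from the uncut tips, using formalin fixation and paraffin embedding. Unfixed plant cryosections may yield no identifiable N-glycans, leaving nothing to compare. Their glycoproteins probably escape during washing, or dehydration leaves the glycans out of the enzyme's reach. Her revised worksheet should read as follows.

1. Give the tips 24 hours in 10% formalin and 30 minutes under cold running water.
2. Move them through 70% and 80% ethanol, allowing an hour apiece.
3. Use a 60-minute bath and then a 90-minute bath of each of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, and embed.
4. Mount 7 µm sections from both treatments on one indium tin oxide slide.
5. Bake for an hour at 60°C, dewax in two three-minute xylene baths, and return to water through graded ethanol.
6. Steam for 30 minutes in citraconic buffer at about pH 3.
7. Desiccate without exchanging into water, since PNGase H+ prefers a pH near 2.6.
8. Apply the enzyme at about 100 U/mL in 15 passes at 25 µL/min, and keep the slide humid at 37°C for two hours.
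9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Acquire positive ions at 50 µm for zones or 15 µm for cell types.

This advice rests on limited experience with nodules, and results differ among laboratories, so she should test one maize section first. She should match sodium adducts within 3 ppm at high resolution, discarding sialylated hits, plain hexose oligomers and off-tissue signals. Xylosylated and core-fucosylated glycans should appear, and cracks should be blank. If almost nothing appears, she should revisit fixation, retrieval and acidity. Any tips intended for sugar imaging must stay frozen, because these solvents extract small metabolites.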